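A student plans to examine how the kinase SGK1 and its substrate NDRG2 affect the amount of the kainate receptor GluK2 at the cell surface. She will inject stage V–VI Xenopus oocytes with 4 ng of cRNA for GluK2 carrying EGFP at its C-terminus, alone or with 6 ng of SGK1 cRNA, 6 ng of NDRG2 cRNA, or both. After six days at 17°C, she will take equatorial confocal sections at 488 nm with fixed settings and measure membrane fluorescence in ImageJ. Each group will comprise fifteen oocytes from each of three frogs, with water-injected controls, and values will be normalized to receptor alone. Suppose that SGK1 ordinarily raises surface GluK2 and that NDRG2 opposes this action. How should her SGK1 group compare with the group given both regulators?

Fluorescence at the oocyte rim estimates how much GluK2 is at the membrane, so it should rise with SGK1 and fall back when NDRG2 opposes the kinase. Could the EGFP distort this? It would have to block the regulation itself, for example by masking a tail interaction that the regulators need, and nothing here points to that. Every receptor group carries the same construct, so any general effect on folding or trafficking is shared and cancels on normalization. The SGK1 group should therefore be brighter, with a normalized value above 1, while the group given both regulators should be dimmer, falling back toward the receptor-alone level.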